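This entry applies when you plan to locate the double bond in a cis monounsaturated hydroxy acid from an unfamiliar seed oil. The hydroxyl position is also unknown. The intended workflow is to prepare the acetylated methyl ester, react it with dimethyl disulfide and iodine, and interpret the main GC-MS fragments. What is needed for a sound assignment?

Find out whether the hydroxyl is allylic. Some trans allylic acetates give largely two isomeric mono(methylthio) thioethers after four days at room temperature, and reading these as normal adducts can misplace the bond. For cis chains, treat this as a possibility to check in your spectra.

Hydrogenate a separate portion, derivatise it and locate the oxygen by GC-MS. If the sulfur-treated portion shows mainly the bis(methylthio) adduct, read the bond directly. If thioethers prevail, assign only their three-carbon unit, then put the bond between the two carbons that did not carry oxygen.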